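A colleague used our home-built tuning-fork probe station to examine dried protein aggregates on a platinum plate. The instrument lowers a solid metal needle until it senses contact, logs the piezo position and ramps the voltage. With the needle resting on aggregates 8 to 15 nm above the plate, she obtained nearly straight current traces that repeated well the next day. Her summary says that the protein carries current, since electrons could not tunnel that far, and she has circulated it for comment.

The conclusion is premature. A needle over platinum has the same geometry as conductive AFM, where leakage to the substrate can imitate conduction across gaps of up to about 20 nm. Its mechanism is uncertain, and it can persist in dry samples and repeat well. Experience differs among laboratories, with some instruments losing the signal by 2–6 nm, so she must find this station's own limit.

She should deposit vaterite and gold particles on the same kind of plate, covering her heights and extending beyond them. After vacuum-drying everything overnight, she should measure in dry gas with one needle type and fixed settings. About 100 ramps on bare platinum will give the measurement ceiling.

For every contact, she needs the needle's height above the plate and the slope dI/dV around zero volts. Plotting slope against height will reveal where vaterite sinks into the noise while gold remains high. Only aggregates above that height can be judged. Meanwhile, her summary should say that the observed current could not be separated from leakage.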